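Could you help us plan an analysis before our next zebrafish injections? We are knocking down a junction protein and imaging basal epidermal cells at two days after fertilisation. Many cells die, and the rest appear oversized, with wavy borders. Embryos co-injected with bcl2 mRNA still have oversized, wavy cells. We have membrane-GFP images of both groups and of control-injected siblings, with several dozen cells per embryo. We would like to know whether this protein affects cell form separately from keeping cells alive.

The most useful change is to add embryos given bcl2 without the knockdown. Your present comparison assumes that blocking death has no morphological effect. In fly intestinal stem cells, the apoptosis inhibitor DIAP1 can itself increase cell area, and larger cells have wavier outlines across genotypes. The evidence is narrow and the mechanism unknown, so this plan checks whether either effect occurs in your fish.

1. Raise stage-matched siblings given control injection, bcl2, knockdown or both. Confirm protection, for example by staining for active caspase-3.
2. Extract area, major/minor axis ratio and form factor, defined as 4π × area/perimeter². Read the last two together, since a smooth but elongated cell also scores low.
3. Examine the four area distributions. Should bcl2 enlarge cells, the doubly treated group must exceed it to support a size effect independent of apoptosis. A tie leaves the question open.
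4. Graph form factor against area in each group, with Spearman correlations. You can skip matching if they are unrelated or the area distributions agree.
5. Otherwise, choose an overlapping size band from your own data. Verify comparable areas inside it and list the cells retained. Avoid merely subtracting the bcl2 average, as the dependence on size may differ between treatments.
6. Take each embryo's median within the band. With Mann–Whitney tests, compare double treatment with bcl2 alone to assess persistence, and with knockdown alone to assess rescue. An optional extension is `form_factor ~ knockdown * bcl2 * log(area) + (1|embryo)`, evaluated at areas all groups reach.
7. Repeat with different band edges, and present the all-cell results too, because growth may be a true consequence of knockdown.

Waviness that is undiminished by bcl2 at equal size, and exceeds that of bcl2-only cells, would suggest that apoptosis is not the chief driver. It would not exclude other routes to cell death.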